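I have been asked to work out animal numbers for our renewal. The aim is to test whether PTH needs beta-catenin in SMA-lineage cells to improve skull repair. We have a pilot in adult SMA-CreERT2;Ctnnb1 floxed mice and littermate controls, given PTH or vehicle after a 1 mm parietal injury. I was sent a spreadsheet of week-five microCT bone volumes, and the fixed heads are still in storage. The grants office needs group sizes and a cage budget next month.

Before calculating anything, I need to replace the endpoint with new bone measured separately at the sites where this driver recombines. Every group size and cage cost follows from that choice.

SMA-CreERT2 reaches the outer periosteum and leading edge but largely spares the dural surface, which contributes around three fifths of new bone. The pooled loss equals the sum of share times fractional loss across sites. If deletion halves the other two fifths, total new bone drops by a fifth. With old bone making up 70% of the measured volume, my spreadsheet would show a 6% drop. Powering on that could make a workable aim look unaffordable. Cropping to the hole would lose the surface growth I need.

Here is my order of work.

1. I will confirm labeling in injured reporters given our exact deletion doses of tamoxifen, and declare the labeled sites primary before looking at genotypes.
2. I will decalcify the five-week skulls with periosteum and dura preserved, section sagittally through each defect's center, and stain with hematoxylin and eosin.
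3. I will include 0.5 mm of flanking bone, lengthening it for everyone if growth runs farther.
4. Guided by cement lines, staining and collagen alignment, I will outline new bone over the old outer cortex, past the cut edge and under the old inner cortex, then average each area per mouse.
5. I will estimate genotype differences and variability at each site, checking that any losses match the labeling. Dural bone is my internal comparison and cannot tell me whether dural cells need beta-catenin.
6. I will power the genotype-by-treatment interaction at the labeled sites for the smallest effect we care about, then cost the cages. Total new bone and microCT become secondary.

Those shares are approximate and pilot variances are shaky, so I will check our own shares and budget across a range of variances.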